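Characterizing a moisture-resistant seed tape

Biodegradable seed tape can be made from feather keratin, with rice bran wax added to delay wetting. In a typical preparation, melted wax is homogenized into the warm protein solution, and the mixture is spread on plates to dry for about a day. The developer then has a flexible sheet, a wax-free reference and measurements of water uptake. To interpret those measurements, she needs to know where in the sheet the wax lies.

Most people would first snap the sheet in liquid nitrogen, coat it with metal and examine the edge by scanning electron microscopy (SEM). Seeing globules in a compact matrix, they would declare the wax dispersed. However, the image chiefly shows the shape of the break. A crack can pass from waxy material into protein without leaving a visible boundary, so a sheet with wax layers on both faces may give the same picture.

The remedy is to make the wax identifiable by color. Dissolve Sudan III in it before homogenizing, then cast and dry as usual. Keep a tube of this emulsion at the drying temperature for at least as long as the sheets take to dry. A colored cream is an early warning of segregation.

The most important observation comes next. Cut cross-sections and view them by differential interference contrast microscopy at roughly 200×, with the wax-free reference alongside to expose optical edge effects. Search both margins for dye-rich bands. Although wax rises in the tube, the plate side can carry a layer, and it may even be the thicker one.

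Then examine the upper and lower faces separately by SEM at 1000–2500×. Wax may form a porous crust or an uneven coating on protein particles, and its patchiness makes several fields necessary. Compare contact angle, gloss and water vapor permeability with the reference as well. A more water-repellent, duller and less permeable sheet is consistent with surface wax, but roughness and lipid chemistry also influence these properties.

Bands together with internal globules indicate a partly stratified sheet with some dispersed wax. Reserve "dispersed" for stain spread through the thickness, supported by both surfaces.

The evidence for overlooked layers is narrow and qualitative. Rapid drying, fine droplets or an emulsifier may prevent them, so let the stained sections decide for keratin.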